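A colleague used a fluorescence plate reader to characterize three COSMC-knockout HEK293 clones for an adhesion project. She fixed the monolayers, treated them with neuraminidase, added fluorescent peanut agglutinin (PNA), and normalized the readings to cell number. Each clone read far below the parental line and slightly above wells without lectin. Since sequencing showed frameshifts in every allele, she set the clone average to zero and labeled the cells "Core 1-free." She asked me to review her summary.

Set the zero with a C1GALT1 knockout of the same line, and change the label to "Core 1 strongly reduced" in the meantime. Using the COSMC clones as the blank erases whatever Core 1 they still make. They may well make some, because COSMC2, a homolog formerly taken for a pseudogene, appears to chaperone the C1GALT1 synthase at low efficiency. Perfect editing of COSMC would leave that route open.

I would repeat the assay as follows.

1. Plate the parent, the clones and the synthase knockout together. Remove masking sialic acid with neuraminidase, then stain with PNA and, in parallel wells, Vicia villosa agglutinin. The latter detects Tn but cannot prove that truncation is complete.
2. Include wells without lectin and wells with competing galactose. Competition establishes only carbohydrate dependence, while the synthase knockout shows how much PNA binds without Core 1.
3. Choose one gain that resolves the dim wells without saturating the parent. Calculate (clone − synthase knockout) / (parent − synthase knockout), and call it relative lectin binding.
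4. Examine the cells by flow cytometry, since a well reports only an average. A few fully bright cells suggest a mixed culture. General dim staining fits either compensation or cross-reactivity.
5. If staining exceeds background, knock out COSMC2 too, using guides and genotyping primers that tell the homologs apart. A drop to background implicates COSMC2. Expressing it in PNA-negative, COSMC-deficient cells should also bring back some staining.

These checks matter because the backup role rests on lectin staining in few lines and may not apply to every cell type. Finding out how much Core 1 remains, and on which proteins, would take mass spectrometry. If the adhesion project depends on having none, she should use verified cells lacking C1GALT1 or both chaperones.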